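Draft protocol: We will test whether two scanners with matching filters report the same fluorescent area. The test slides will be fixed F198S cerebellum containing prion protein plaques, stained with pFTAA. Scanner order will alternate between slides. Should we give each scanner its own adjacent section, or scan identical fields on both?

Comments: Bleaching might seem to penalise the second scan, but alternating the order balances it between instruments.

One dye is supplying a total here, and a selective detector omits variants that it cannot recognise. A Listeria PCR similarly overlooks members of a clone that lack its marker gene. Indeed, pFTAA labels A117V plaques but can miss F198S amyloid cores and highlight rims, probably amyloid-β.

That matters when fluorescence is interpreted as prion amyloid load. You are asking only whether two instruments agree. An unstained core is unstained in both, and a bright rim is a usable test object whatever it contains. Keep pFTAA and use identical fields, which removes variation between sections.

1. Stain the slides as usual.
2. Scan the same fields on both instruments, alternating as planned.
3. Report the paired differences in fluorescent area.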